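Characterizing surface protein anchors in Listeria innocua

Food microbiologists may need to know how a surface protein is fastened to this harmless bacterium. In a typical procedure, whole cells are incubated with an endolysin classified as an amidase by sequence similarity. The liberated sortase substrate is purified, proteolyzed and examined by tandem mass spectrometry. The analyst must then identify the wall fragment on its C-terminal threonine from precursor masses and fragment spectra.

The cleavage site should be read from the products. Similarity does not prove an enzyme's specificity, and whole cells contribute hydrolases of their own. In C. difficile, for example, anchors released from intact cells by the presumed amidase CD27L can lack L-Ala. Other systems may retain both L-Ala and sugars, so those candidates also belong in the search.

Calculate every stem twice, with and without its first alanine (71.037 Da), and treat each half of a dimer likewise. The tetrapeptide then adds 443.202 or 372.164 Da, and the tripeptide adds 372.164 or 301.127 Da. Because 372.164 appears in both pairs, even perfect mass accuracy leaves that assignment open.

Fragmentation resolves it. The trimmed tetrapeptide loses N-terminal Glu (129.043 Da), leaving y ions shifted by 243.122 Da, and loses C-terminal Ala as 89.048 Da. The untrimmed tripeptide should lose 71.037 and 200.080 Da. Accept an order only when several ions agree and cannot arise from the protein's own residues. If trimming is found, digest purified, enzyme-free walls to test whether the endolysin is responsible.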